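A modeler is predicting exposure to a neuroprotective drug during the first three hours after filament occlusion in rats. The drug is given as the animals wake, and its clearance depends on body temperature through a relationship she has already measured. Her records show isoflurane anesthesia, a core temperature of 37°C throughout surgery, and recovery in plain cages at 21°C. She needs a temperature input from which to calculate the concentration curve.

Start from heat balance: C × dT/dt = production + pad heat − k(T − air temperature), where C is heat capacity and k is thermal conductance. Anesthesia lowers production and raises k. The pad compensates, but these impairments outlast both pad and anesthetic, so temperature falls until regulation recovers.

A constant 37°C therefore misstates clearance. For the size of the fall, provisionally use 34.5°C at 45 minutes, returning over several hours, and add no fever without evidence. These values come from limited experience in rats without stroke, so verify them with implanted five-minute logging, then calculate clearance along each trace.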